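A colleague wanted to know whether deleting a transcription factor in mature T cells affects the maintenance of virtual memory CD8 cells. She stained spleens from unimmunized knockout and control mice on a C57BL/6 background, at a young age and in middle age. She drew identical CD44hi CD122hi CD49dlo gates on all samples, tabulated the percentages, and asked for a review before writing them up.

The gating is consistent, but these percentages describe two populations added together. Alongside virtual memory cells, the gate holds a substantial number of Ly49+ CD8 regulatory T cells (Tregs). Identical gates do not cancel their contribution, because it varies with both things being compared. Tregs crest at about 10 to 12 months while virtual memory cells go on accumulating. Their genetic needs also differ: both require Eomes, but Tregs appear to manage without T-bet. Surviving Tregs can therefore make a severe knockout defect look moderate.

The existing files cannot separate the two, so the staining should be repeated as follows.

1. Give anti-Ly49C/F/I/H, clone 14B11, its own channel. Include Ly49A and Ly49G2 antibodies if stricter exclusion is needed.
2. Select live, single CD3+ CD8β+ lymphocytes, followed by CD44hi and then CD122hi CD49dlo cells.
3. Divide that gate into Ly49− virtual memory cells and Ly49+ cells in every group. This is the essential change. Place the boundary using naive CD8 cells as the negative reference and NK cells as the positive one.
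4. Stain a fixed aliquot for Helios, which should be concentrated on the Ly49+ side. Foxp3 will not identify these Tregs.
5. For each animal, multiply the original gate frequency by (1 − f), where f is its own Ly49+ share. Report both subsets as frequencies and as cells per spleen.
6. Compare CD122 intensity between genotypes, since dimmer cells could slip out of the gate without being lost.

The write-up should call the Ly49+ subset Treg-enriched, because its Helios− members have no settled identity. Other laboratories have had mixed results with this distinction, so she should check whether f actually moves with age or genotype in her mice before attributing anything to it.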